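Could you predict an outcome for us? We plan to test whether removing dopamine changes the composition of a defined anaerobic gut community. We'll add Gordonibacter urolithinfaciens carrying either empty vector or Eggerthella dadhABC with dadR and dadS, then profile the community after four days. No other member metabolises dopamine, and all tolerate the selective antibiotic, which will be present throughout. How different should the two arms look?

Plasmid loss is what people usually ask about in mixed cultures, but your continuous selection covers that.

I'd look instead at the assumption that a trait travels with its best-known genes. Enzymes often rely on obscure neighbours, and a new cell, even a close relative, may have no working equivalents.

Your insert leaves behind dadhD–H, all five of which are needed in Gordonibacter, probably for enzyme production, maturation and electron supply. Neither arm will dehydroxylate dopamine, so they should look much alike, and you could wrongly conclude that its removal doesn't matter.

Transfer the full stretch of dopamine-induced genes, using dadhA–I together with dadR and dadS. Don't sift it by annotation, which would discard an essential helicase-domain gene and an essential hypothetical gene while keeping an optional membrane anchor. Don't borrow the catechin cluster's accessory set either, as it won't serve. Before assembling the community, verify by LC–MS/MS that the rebuilt strain turns dopamine into m-tyramine.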